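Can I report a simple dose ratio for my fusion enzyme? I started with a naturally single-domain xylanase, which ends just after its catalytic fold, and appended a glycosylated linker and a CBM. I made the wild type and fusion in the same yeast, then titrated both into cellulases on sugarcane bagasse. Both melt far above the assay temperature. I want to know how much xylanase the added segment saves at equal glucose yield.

Yes, your two proteins answer that question.

An extra control is needed when the reference enzyme is made by removing a CBM and leaving its glycosylated linker attached. That tail can sometimes hinder biomass hydrolysis, making the module look more valuable than it is. Reports are mixed, so anyone with such a reference should check it against the bare domain.

Your reference is the natural single-domain enzyme. It has no leftover linker, and you made no cut that could have damaged its fold.

Plot glucose at a fixed time against moles of xylanase, keeping the cellulases constant. Interpolate the dose of each protein that reaches the same yield, then divide the wild-type dose by the fusion dose. A value above one means the fusion saves enzyme. Repeat for a few yields and use your replicates to estimate uncertainty, taking care where the curves flatten.

Describe the result as the benefit of adding the linker and CBM together, and state the solids loading at which you measured it.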